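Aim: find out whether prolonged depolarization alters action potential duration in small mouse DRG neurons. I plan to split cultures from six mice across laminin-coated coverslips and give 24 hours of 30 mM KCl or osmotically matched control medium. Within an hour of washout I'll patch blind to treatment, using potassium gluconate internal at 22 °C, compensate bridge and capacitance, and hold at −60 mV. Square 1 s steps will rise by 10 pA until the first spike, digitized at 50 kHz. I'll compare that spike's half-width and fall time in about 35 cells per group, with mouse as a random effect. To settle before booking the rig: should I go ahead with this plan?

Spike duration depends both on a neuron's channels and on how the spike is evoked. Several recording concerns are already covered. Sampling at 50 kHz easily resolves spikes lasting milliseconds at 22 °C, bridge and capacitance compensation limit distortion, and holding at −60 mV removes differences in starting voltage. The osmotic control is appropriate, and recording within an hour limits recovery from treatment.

That leaves the stimulus. Could square steps, stopped at the first spike, hide the change being sought? They can when the question is excitability. An abrupt step can outrun sodium channel inactivation, so a neuron that would fail during slow depolarization or repetitive firing may still fire once at an ordinary rheobase. A study of excitability would therefore need ramps and stronger steps. The stated aim here, however, is spike duration. That requires one well-resolved spike from each cell, and a stimulus that fires even reluctant neurons helps keep them in the comparison.

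Latency and the continuing current can influence the waveform somewhat. However, every cell starts from the same voltage and is measured within 10 pA of its own rheobase, which keeps the injected current as small as possible. Taking the first spike also excludes the broadening that develops during a train. This is a standard, consistently defined measurement, and a change in the currents that shape the spike should register in its half-width and fall time.

Blinding protects cell selection, and the random effect accounts for cells sharing a mouse. The experiment should go ahead as planned, with about 35 cells per group and the result reported as the duration of the first spike at rheobase.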